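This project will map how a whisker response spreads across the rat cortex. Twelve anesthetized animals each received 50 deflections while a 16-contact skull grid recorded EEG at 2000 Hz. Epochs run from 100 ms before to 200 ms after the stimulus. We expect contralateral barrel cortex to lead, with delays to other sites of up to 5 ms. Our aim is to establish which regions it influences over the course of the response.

Estimation strategy. We will apply the General Linear Kalman Filter to individual epochs and average the resulting connectivity. This choice matters more than fine adjustment of the order. A joint fit to all epochs adapts faster but has higher variance, and with the many lags needed at 2000 Hz, its spurious links can conceal the driver at ordinary adaptation settings. Separate fits suppress those errors, although they delay the peaks.

1. We will aim to retain at least 20 clean epochs per rat, beyond which gains are likely to be modest.

2. The order will be ten, from 5 ms multiplied by 2000 Hz. If information criteria conflict, we will lean slightly higher.

3. The constants governing noise covariance updates and coefficient drift will both start at 0.02.

4. Each epoch's coefficients will yield A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000), where r indexes lag. Squared partial directed coherence from j to k, |A_kj|² / Σ_m |A_km|², will be averaged across epochs and a prespecified band.

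5. Because a wrong network can fit the signals excellently, validation will address the connections themselves. At the barrel contact's peak, we will take its summed outflow minus that of its closest rival. The 95% bootstrap interval across animals must be entirely positive.

6. Separately, we will compare peak latency with known whisker physiology, allowing for filter lag, and compare expected targets with equidistant control contacts.

7. Since these starting values have a narrow evidence base, we will rerun with orders eight and twelve and constants up to 0.05.

Contingency. If precise timing becomes essential and the delays are confirmed, we will add a joint fit after antialiased downsampling to 500 Hz, using three lags and constants of 0.02–0.05. That analysis may lose the briefest interactions.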